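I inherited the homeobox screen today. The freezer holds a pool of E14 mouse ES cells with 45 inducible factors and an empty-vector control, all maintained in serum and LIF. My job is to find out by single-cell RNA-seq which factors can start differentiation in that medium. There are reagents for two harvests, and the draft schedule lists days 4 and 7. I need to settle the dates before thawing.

My instinct is to wait, since LIF opposes differentiation. But which cells would still be there on day 4? A potent factor changes expression within a day, after which its cells cycle slowly and die more. Everything else keeps growing. Representation falls roughly as exp(−Δr × t), with Δr the net growth deficit and t the time. One lost doubling per day would turn an expected 240 cells into 15 by day 4. I would be discarding the factors I want most.

So the main harvest moves to 24 hours. The second goes near 72 hours for slower factors, and an early hit stays on my list even if it vanishes by then.

I can't assume our line responds that quickly. First I'll induce known strong and weak factors separately and follow markers, counts and death at 12, 24, 48 and 72 hours, looking for the earliest clear response.

At each harvest I'll test distance from the controls with the screened genes excluded, confirm that pluripotency markers fall, and tabulate cell numbers. Any factor that dwindles gets an individual retest.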